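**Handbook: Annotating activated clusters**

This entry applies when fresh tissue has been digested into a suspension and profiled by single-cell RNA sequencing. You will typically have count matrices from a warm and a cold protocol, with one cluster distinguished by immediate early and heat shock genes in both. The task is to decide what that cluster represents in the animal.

Cells remain alive while tissue is taken apart, so each library combines their original RNA with whatever they made in response. Cooling reduces this synthesis, yet heat shock genes and cold-specific genes can still turn on. A cluster shared by both protocols therefore remains of unresolved origin. Evidence on the size of the cold response is sparse, so measure it in your tissue.

1. Supplement dissociation buffers with 10 mM 4-thiouridine for roughly 30 minutes, under foil. The high concentration offsets short exposure and poor penetration, and is unsuitable for long digests.
2. Process a sample without label. It establishes background conversions and shows whether the dose disturbs expression and needs reducing.
3. Label intact animals for a matching period when possible, then homogenize. This separates induction from ordinary rapid turnover, though injection can add stress.
4. Replicate every protocol, including the cold one, because responses differ between samples.
5. Fix cells in 80% methanol and leave them overnight in 10 mM iodoacetamide at room temperature. For extracted RNA, use 10 mM iodoacetamide, 50% DMSO, and 50 mM sodium phosphate for 15 minutes at 50°C. Quench either with DTT. Alkylation makes the label read as C in place of T.
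6. Count conversions at base quality 20 or above to limit errors. In bulk libraries, guard against variants by masking sites with over 25% mismatches or under ten reads.
7. Compute conversions per sequenced reference T for every gene. Flag those at least five standard deviations above the across-gene mean. Flagged genes that stay low in both controls are likely induced.
8. Delete molecules with two or more conversions, rebuild the matrix, and recluster without changing settings. Vary the cutoff to test stability. A cluster that dissolves depended on new RNA. Regressing out a standard stress list instead could erase real activation.
9. Report that labeling is partial and misses prior stress, RNA decay, and lost cells, since surviving clusters may still reflect these.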